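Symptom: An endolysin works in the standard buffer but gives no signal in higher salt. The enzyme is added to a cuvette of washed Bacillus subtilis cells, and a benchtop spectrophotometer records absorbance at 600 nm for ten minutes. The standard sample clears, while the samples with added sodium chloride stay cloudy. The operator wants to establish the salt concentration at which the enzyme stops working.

Possible cause: The recording ended before lysis began. An unfavorable buffer can stretch an unnoticeable lag into a long one, after which turbidity may fall steeply. Ten minutes cannot distinguish this from inactivity.

Remedy: Follow every cuvette for at least three hours, and longer if it has not leveled off. Use a cell changer or rotate cuvettes by hand, mixing every five minutes. Start near OD 0.6, keep the dose constant, and include enzyme-free cells at each salt concentration.

Correct for the decline in those controls and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], where A1 and A2 are the starting and final plateaus, t0 is the midpoint and τ is the width. Plot the lag, t0 − 2τ, and the maximal rate, (A1 − A2)/(4τ), separately against salt. Do not trust fits to unfinished curves.

Three hours is a starting point based on limited evidence, so let your slowest sample set future run lengths. If a cuvette stays cloudy, record no lysis within that time at that dose.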